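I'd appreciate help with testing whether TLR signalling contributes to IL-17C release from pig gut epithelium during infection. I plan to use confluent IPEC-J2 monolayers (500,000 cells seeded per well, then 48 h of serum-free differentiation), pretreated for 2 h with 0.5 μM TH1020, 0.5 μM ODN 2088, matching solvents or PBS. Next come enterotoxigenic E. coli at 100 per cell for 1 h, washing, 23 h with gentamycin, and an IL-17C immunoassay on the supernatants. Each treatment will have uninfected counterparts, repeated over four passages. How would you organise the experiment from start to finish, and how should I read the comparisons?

Your inoculum is roughly 50 million bacteria per well, which could exhaust the medium over several hours. One hour allows only one or two doublings before washing and gentamycin, so overgrowth is unlikely with a susceptible strain. The inhibitors, at roughly 600 million molecules per cell in 1 mL, vastly outnumber their receptors, although 0.5 μM may block only partly and washing removes them while bacterial ligands linger.

For each passage, prepare PBS, both inhibitors and both solvents, each infected and uninfected, keeping DMSO at or below about 0.1%. Count a spare differentiated well to set the inoculum. Pretreat, infect and wash, maintaining inhibitors and solvents during infection and in the gentamycin medium. Include flagellin and stimulatory CpG DNA, with and without their inhibitors, to confirm blockade. At 24 hours, clarify the supernatants, assay IL-17C and check monolayer viability.

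Infected versus uninfected PBS wells establishes induction, and solvent versus PBS reveals vehicle effects. The key comparison is the infection-induced rise with each inhibitor versus its own solvent, with passage as a block. A smaller rise in healthy cells supports a contribution from TLR5 for TH1020, or TLR9 and possibly related endosomal receptors for ODN 2088. An unchanged rise counts against involvement only if the ligand control was blocked.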